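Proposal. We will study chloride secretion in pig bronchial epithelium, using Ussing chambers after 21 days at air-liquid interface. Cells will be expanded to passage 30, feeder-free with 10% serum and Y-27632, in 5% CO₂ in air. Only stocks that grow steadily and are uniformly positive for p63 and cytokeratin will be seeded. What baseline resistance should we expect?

Review. Most readers would fear fibroblast overgrowth in serum, but your requirement for uniform epithelial staining deals with that.

My concern is that stocks are selected well upstream of the performance you need. Early indicators stay reassuring when the fault lies in a subsequent step. One Hydra strain, for instance, turns on head-promoting genes at a wound held open, just as responsive strains do, but builds no extra head.

Your markers likewise promise an epithelium that you are unlikely to get. With thirty passages at ambient oxygen, expect confluence followed almost always by detachment, with resistance near that of a blank insert by about day 14. You would have no secretion to record. The cause is unknown, and neither low oxygen nor inhibitor during differentiation reverses it.

Please specify 2% O₂ from isolation to the end of expansion, followed by differentiation at ambient oxygen with 10 µM Y-27632 retained. Such cultures can sustain more than 1,000 Ω·cm², though the evidence is limited and late passages vary. Establish your own baseline by following blank-corrected resistance in passage 30 pilots from each donor for the full 21 days.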